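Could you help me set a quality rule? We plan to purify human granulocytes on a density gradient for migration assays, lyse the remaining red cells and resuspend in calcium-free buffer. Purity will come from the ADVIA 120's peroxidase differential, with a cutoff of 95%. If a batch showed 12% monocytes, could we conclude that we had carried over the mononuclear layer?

Your purity test relies on cells keeping a signal throughout the purification. When stress depletes such a signal, the cells that respond most stop being recognised. Virologists meet this when cells infected with a fluorescent virus go dark as they die, and get scored as uninfected.

In your case, neutrophils with little myeloperoxidase left would pass for contaminants. Purity would read low, and you might discard good batches or rework a sound gradient.

So that reading wouldn't establish carryover. Even careful density separation causes neutrophils to release the enzyme and slip into the monocyte gate, including in preparations that are very pure under the microscope. Use the analyser's nuclear baso channel, which is unaffected, for your total. Apply the cutoff to a stained cytospin of about 400 cells, or to lineage-marker flow cytometry for borderline batches. If the supposed monocytes are really neutrophils, the slide should show segmented nuclei and the baso polymorphonuclear fraction should be correspondingly high.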